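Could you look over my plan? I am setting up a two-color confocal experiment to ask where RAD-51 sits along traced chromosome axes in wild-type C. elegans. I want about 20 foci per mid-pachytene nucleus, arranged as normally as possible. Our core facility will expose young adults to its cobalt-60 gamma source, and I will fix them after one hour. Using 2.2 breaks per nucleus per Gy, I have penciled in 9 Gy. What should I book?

Raise your provisional dose to about 21 Gy, using dose ≈ (target foci − 5) / 0.7. That relation describes counted foci from roughly 10 to 30 Gy, including endogenous ones. Your break yield predicts about three times as many induced foci as typically appear, so 9 Gy would probably leave you with only 11 or so in total.

The relation comes from one laboratory using cesium, and experience elsewhere is mixed, so test it with your source and confocal. Book 0, 10, 20, 30 and 45 Gy for worms 22 to 24 hours past L4. Score at least six gonads per dose across two biological replicates, using deconvolved stacks with 0.2 micrometer steps and skipping apoptotic nuclei. Interpolate to 20 foci, then verify that dose on a separate batch.

For your mapping, try to stay at or below 30 Gy. Split each axis into thirds and look for about 80% of foci in the outer two. Expect that preference to be essentially gone by 60 Gy.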